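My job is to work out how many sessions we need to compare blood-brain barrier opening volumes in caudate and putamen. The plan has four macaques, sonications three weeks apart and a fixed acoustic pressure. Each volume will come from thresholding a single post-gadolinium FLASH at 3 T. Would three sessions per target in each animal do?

Before counting replicates, I notice that the threshold accepts a label wherever it sits. If unwanted signal differs between the sites being compared, it creates a bias that repetition won't average away.

Circulating gadolinium keeps vessels bright on FLASH, and my targets have different vessels around them. I could report vascular anatomy as a difference in opening. MPRAGE is no easy escape, since its tissue contrast can mask weak leakage.

So I'll base the volumes on T1-SPACE (3D variable-flip-angle turbo spin echo, TR 700 ms, TE about 6.4 ms), where moving blood fades and gadolinium in tissue stays bright. Reports from other labs disagree, so my pilots will include a gradient echo scan too, in alternating order. I'll check for dark large vessels and a clean unsonicated side. Then I'll fix the sonication-to-injection and injection-to-scan intervals, and calculate the session count from the scatter in volumes measured that way.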